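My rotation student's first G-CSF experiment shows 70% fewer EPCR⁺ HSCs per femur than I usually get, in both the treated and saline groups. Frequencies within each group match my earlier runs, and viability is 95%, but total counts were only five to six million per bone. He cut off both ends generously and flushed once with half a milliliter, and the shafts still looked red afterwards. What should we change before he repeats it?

Change the harvest. Red shafts mean marrow was left behind, and generous cuts discard the marrow-rich ends. With normal frequencies and viability, five to six million cells against a typical 15 to 25 million accounts for essentially the whole deficit.

Have him clean the femur and trim only the very tips. He should flush with 3 to 5 mL of cold PBS containing 2% serum and 2 mM EDTA through a 25G needle, working from both ends and moving the needle along the cavity until the bone is white. Then he can disperse the plug gently, pass it through a 70 µm strainer and rinse the mesh.

If flushing stays inconsistent, open the knee end, place it downward in a pierced 0.5 mL tube nested in a 1.5 mL tube containing a little buffer, and spin at about 10,000 g for 15 seconds. Crushing also recovers cells from the ends, at the cost of more debris. Match your own method if you want to compare with earlier runs.

Before the repeat, take one femur each from a spare mouse and count at the same step. Agreement within about 20% is good enough. If his bones are white but counts remain low, check lysis, aspiration and counting. The first run's frequencies are probably usable, but leave out its absolute numbers.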